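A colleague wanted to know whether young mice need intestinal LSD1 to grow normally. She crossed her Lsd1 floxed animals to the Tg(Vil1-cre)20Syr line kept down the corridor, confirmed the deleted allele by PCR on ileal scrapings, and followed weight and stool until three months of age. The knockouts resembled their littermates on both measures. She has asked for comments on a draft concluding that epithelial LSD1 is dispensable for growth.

The draft risks mistaking tolerance of partial loss for dispensability. With floxed Lsd1, this constitutive Robine driver leaves roughly 10-40% of the epithelium intact, and those patches probably absorb and secrete enough to keep a mouse well. Her PCR band would appear either way.

She should first stain Swiss rolls of duodenum, jejunum, ileum and colon for LSD1, with stroma as the positive control. Dividing positive crypts by crypts scored gives the escape fraction for each segment and mouse.

Recurring patches mean rebuilding the cross with Villin-Cre 1000 (JAX 021504), which can delete completely and produce poor weight gain and diarrhea. She should stain several of the new knockouts and expand only if escape is near zero. She can then weigh from two weeks of age alongside Cre-negative fl/fl littermates, follow stool through twelve weeks, and recount at necropsy.

Compensation is an inference, and findings differ among labs, so her own sections and growth curves must settle the claim.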